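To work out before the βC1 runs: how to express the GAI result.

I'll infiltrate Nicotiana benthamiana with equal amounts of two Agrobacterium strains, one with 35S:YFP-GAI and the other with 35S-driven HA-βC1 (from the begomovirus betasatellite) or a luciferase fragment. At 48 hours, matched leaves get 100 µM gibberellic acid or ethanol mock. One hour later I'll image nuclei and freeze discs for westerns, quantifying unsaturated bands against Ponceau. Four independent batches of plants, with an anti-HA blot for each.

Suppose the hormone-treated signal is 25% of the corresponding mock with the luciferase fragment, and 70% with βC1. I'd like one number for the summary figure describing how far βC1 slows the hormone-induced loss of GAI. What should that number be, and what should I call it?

The number is 60%, labelled "inhibition of GA-induced YFP-GAI loss at 1 h". The control loses 75% of its signal and the βC1 sample loses 30%, so the inhibition is (75 − 30)/75 = 0.60. Dividing by each construct's own mock allows for any effect of βC1 on starting GAI abundance.

It is tempting to convert this to a rate. Assuming simple exponential decay, ln(0.25)/ln(0.70) gives about 3.9-fold slower loss. However, one time point cannot show whether the decay is exponential or has already levelled off, and 35S-driven synthesis continues throughout the hour. What I measure is net loss at a fixed time, so the label should say that. A degradation rate or half-life would need a time course with translation blocked.

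I'll calculate the inhibition from the westerns separately for each batch and plot the four values with their mean and confidence interval, giving the 25% and 70% remaining in the legend.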